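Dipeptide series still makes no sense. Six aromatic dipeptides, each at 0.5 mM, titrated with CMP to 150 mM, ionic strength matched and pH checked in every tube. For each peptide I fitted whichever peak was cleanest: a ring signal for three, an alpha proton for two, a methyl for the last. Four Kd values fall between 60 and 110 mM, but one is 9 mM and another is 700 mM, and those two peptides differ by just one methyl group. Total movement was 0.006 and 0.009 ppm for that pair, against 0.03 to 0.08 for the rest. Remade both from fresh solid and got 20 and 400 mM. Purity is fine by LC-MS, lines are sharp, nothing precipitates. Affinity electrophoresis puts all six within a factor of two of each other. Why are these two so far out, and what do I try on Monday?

Those two Kd values are almost certainly fitting artefacts from protons that barely sense binding. Movements of 0.006 and 0.009 ppm are comparable to the referencing and medium effects of 150 mM CMP, so slight curvature can give almost any answer, however clean the peak. The poor repeats and the electrophoresis both support this.

On Monday, start with the spectra you already have. Track every usable signal in all six peptides, especially the ring protons, which should respond most to stacking. Fit each separately as a diagnostic. If only small or nearly linear shifts disagree, fit each peptide to one shared Kd, which favours the larger, more reliable shifts, and show the spread. If large, saturating shifts conflict, report them separately. Then fix Kd at 80 mM for the two suspect curves. If the residuals are only 0.001 to 0.002 ppm, those data never really disagreed with the rest.

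Check the referencing too, since a similar drift in all the otherwise unresponsive peaks suggests that the standard is moving. A CMP-only series containing both DSS and tetramethylammonium will show whether they drift relative to each other.

If the useful peaks are buried, follow them by TOCSY at six to eight concentrations. If nothing moves at least about 0.02 ppm with clear curvature, report those two as not determinable by NMR shifts and use the electrophoresis values. CMP also self-associates in this range, so call all the NMR constants apparent. Shared fits are unproven for this kind of binding, so trust an order only if it survives dropping each proton in turn and agrees with the electrophoresis.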